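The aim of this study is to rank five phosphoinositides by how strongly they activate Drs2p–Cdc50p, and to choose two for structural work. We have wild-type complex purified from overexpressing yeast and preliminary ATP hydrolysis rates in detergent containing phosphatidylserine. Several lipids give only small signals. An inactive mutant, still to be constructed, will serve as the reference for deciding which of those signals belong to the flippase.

The reference will be the dephosphorylation mutant E342Q, which retains Cdc50p and gives normal yields. We will not rely on the conventional phosphorylation-site mutant, D560N, because it depresses expression of both subunits. Its eluate could underrepresent contaminants carried by the complex, making their activity look like flippase activity. Concentrating it could instead exaggerate the background and obscure weak activators.

The yield penalty is known only qualitatively, so we will verify our reference before ranking anything. Pilot eluates representing equal culture volumes will be blotted for each subunit alongside serially diluted wild type. We define r as mutant complex per litre divided by wild-type complex per litre. Production volume will equal the wild-type volume divided by r, with r expected to be near one.

For each preparation, activation will be the rate with phosphoinositide minus the rate without it, with phosphatidylserine held constant. Backgrounds will be compared per volume of identically prepared eluate. A lipid will enter the ranking only if it stimulates wild type and fails to stimulate E342Q at comparable subunit levels.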